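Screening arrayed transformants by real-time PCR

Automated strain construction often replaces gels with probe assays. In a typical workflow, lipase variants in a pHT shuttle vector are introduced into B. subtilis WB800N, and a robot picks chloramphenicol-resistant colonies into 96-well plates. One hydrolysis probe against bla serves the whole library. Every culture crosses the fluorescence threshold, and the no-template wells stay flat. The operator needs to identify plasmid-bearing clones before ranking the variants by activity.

The customary rule scores any amplifying well as plasmid-positive, but untransformed WB800N satisfies it too. An integrated pBR322 derivative places bla, the ColE1 origin, partial tetA and disrupted cat in its genome. Vectors can recombine with these sequences, so resistant clones may lack free plasmid and distort the ranking.

Build the library in a remnant-free host such as KO7, and include host-only wells. For an existing library, miniprep lysozyme-treated cells and compare intact and restricted DNA with the input vector. Rank only clones displaying free plasmid and all predicted fragments, which the host control must lack.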